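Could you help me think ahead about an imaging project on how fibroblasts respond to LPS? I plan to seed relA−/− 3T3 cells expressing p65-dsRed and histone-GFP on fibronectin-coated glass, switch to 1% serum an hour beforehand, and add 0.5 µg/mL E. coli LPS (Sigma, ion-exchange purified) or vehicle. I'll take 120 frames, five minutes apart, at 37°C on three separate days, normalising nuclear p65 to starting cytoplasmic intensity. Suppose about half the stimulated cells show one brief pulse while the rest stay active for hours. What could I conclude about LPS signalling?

You could conclude that these cells respond to this LPS preparation with two patterns of NF-κB activity. You could not yet attribute the split, particularly the sustained response, to LPS acting through TLR4.

The main reason is the reagent. Conventionally purified LPS can retain bacterial lipoproteins that activate TLR2, and ion-exchange purification does not guarantee their removal. Would there be enough to matter? At 0.5 µg/mL, contamination of 0.1–1% would supply roughly 0.5–5 ng/mL, a range in which potent lipopeptides are active. Fibroblasts can respond through TLR2, and both receptors drive p65 into the nucleus, so your reporter cannot distinguish them.

A second input could change precisely the feature you are measuring. Cells that respond to both ligands, or to TNF secreted as a result, might stay active for hours while their neighbours pulse once. Variation in TLR4 signalling or IκB feedback could also produce that picture. The vehicle contains neither LPS nor its contaminants, and three days with the same bottle would reproduce either explanation equally well.

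Before the full series, run your preparation alongside ultrapure LPS that has been re-extracted to remove lipoproteins. Use several doses, since potency per microgram differs between preparations. Include Pam3CSK4 to check that your line responds through TLR2, and test the Sigma material with TLR2 blocked or knocked out, and separately with the TLR4 inhibitor TAK-242. Your five-minute sampling over ten hours is well suited to comparing the fractions of transient and sustained cells.

If the split persists with ultrapure LPS and the response disappears with TLR4 inhibition, you can describe it as heterogeneity in LPS signalling. If the sustained group shrinks with ultrapure material and with TLR2 blockade, contaminants were contributing. In either case, adding soluble TNF receptor would then test whether secreted TNF maintains the late activity.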